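A cloudy patch where concentrated phage lands on a bacterial lawn, and no plaques on dilution: I would have scored that isolate as a non-host. My reading says that some such isolates do produce new phage in broth. A plaque takes successive rounds of spread through agar on top of replication.

What I take from this is that a signal built from a collective pattern can fail while the individual events carry on.

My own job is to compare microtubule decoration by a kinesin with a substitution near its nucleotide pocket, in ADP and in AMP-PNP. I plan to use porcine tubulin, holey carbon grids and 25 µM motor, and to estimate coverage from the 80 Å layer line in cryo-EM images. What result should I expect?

I too am relying on a pattern to reveal single events, so I should expect any error to be an undercount. Attachment matches replication, and an evenly repeating row of heads matches the plaque. I can't predict whether this mutant is floppy in either nucleotide, but wherever it is, the line will fade and suggest detachment. I would believe that too readily in ADP, although mutations can break the usual link between nucleotide and affinity. Of course, just as many cloudy patches yield no phage, a faint line may really mean few motors.

The line confounds order with occupancy, so coverage has to come from real-space density. I'll average all undamaged segments, scale to the tubulin wall, and integrate a generous outer band, alongside bare and saturated wild-type samples. High density with a faint line will mean disorder. Co-sedimentation in each nucleotide, in the grid buffer, should then show the motor pelleting with microtubules and staying soluble without them.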